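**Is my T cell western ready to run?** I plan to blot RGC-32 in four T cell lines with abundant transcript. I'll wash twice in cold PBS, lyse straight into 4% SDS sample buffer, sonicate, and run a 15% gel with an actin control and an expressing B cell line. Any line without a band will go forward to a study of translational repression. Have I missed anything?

**Best answer:** Your selection rule treats a failure to detect something as a failure to make it. Between making and detecting lies recovery, and when recovery is incomplete, small amounts are the first to vanish. Controls can conceal this, since a rich sample stays visible despite losses and an unrelated marker may be recovered perfectly well.

Here, actin and your B cell lane could both look excellent while a weakly expressing T cell line appears blank. You would then be seeking a translational explanation for a gap that was partly created in the tube.

In B cell lines, 4% SDS alone does underreport RGC-32. Including 300 mM NaCl uncovers it in seemingly negative cells and increases the signal in positive ones, possibly by loosening ionic interactions. For T cells this is only a suspicion, so add a pilot before you select any lines.

Split each culture, including the B cell control, into two equal pellets. Lyse one in your present buffer and the other in the same recipe with 300 mM NaCl, at about 50 µL per million cells. Match the sonication and heating, and run the pairs on one blot. Salt can distort lanes, so quantify whole, unsaturated bands against actin. If nothing changes, keep your buffer and call blank lanes undetectable under those conditions. If bands reproducibly appear or strengthen, confirm them by knockdown and use salt throughout before studying translation.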